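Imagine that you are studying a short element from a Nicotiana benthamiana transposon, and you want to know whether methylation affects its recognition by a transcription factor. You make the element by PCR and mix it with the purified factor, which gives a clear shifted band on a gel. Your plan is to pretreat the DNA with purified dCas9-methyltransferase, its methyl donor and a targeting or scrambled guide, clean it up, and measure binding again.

Ask what could have methylated this DNA before your enzyme reached it. Inside an agroinfiltrated leaf, the plant might have, and you would need targeted demethylation to uncover a hidden response. But a PCR product is unmethylated, and this one never enters a cell. Adding methylation is the right test.

Proceed with your plan, including a dead-enzyme control, and verify the modification by bisulfite sequencing. Then compare the fraction of DNA bound across factor concentrations. Weaker binding after methylation means the mark hinders recognition, and stronger binding means it helps.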